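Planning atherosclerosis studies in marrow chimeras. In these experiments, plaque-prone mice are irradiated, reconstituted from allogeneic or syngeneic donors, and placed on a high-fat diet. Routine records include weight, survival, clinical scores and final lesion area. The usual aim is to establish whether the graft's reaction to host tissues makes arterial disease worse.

1. Hold the donor fixed, comparing allogeneic marrow plus T cells against that marrow alone. Switching strains also switches the cells that build plaque. This seems able to outweigh alloreactivity, as BALB/b grafts can give smaller lesions than syngeneic B6 grafts despite carrying harmful T cells.

2. Include syngeneic marrow with and without T cells. Its role is to show whether any T-cell effect depends on mismatch.

3. Compute each donor's gain in mean lesion area from adding T cells, and test the interaction in a two-factor model. Alloreactivity predicts a gain only with the allogeneic donor.

4. Aim for mild disease with similar weight and survival, because severe illness confounds lesion measurements.

5. Assess root and whole-aorta plaque, aortic T cells and lipoproteins. Clinical scores can miss the response, and cholesterol may mediate it.

6. Validate your strain pairing first, because the evidence is narrow and reports conflict. Comparing the marrow-only groups gauges the donor effect.

7. Report the effect of adding alloreactive T cells. The design neither measures irradiation effects nor shows that allogeneic transplantation is worse overall.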